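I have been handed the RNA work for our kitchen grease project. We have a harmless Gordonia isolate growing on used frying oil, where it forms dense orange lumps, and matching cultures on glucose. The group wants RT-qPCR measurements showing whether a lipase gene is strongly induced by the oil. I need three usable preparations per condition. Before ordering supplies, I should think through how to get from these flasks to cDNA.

Transcript measurements depend on RNA leaving the cell intact, and Gordonia's waxy envelope will allow that if I use enough lysozyme. My instinct is to smash those lumps with steel beads, but that usually gives broken RNA or none. A quick digest at 2 mg/mL could leave me empty-handed too.

So the essential step is a full hour at 37 °C in 40 mg/mL lysozyme, using 100 µL per 10 mg of drained wet cells. I don't need SDS. Because these aggregates are dense, I'll wash them beforehand with 500 µL of 0.1% Tween 80, then 500 µL of 0.5% NaCl.

I must order silica columns, since TRIzol after the digest is unlikely to give intact RNA. I'll add the kit's lysis buffer directly, purify, treat with DNase and include controls lacking reverse transcriptase.

Support for this recipe is narrow, so I'll try both substrates first and look for crisp 23S and 16S gel bands. Expression might also drift during that hour. If the induction looks small, I'll check it against cells stabilized at harvest.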